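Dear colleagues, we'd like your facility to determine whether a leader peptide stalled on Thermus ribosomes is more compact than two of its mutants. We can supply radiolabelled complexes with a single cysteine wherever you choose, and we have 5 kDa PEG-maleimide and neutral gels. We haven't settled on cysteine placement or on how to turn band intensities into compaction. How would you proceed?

Thank you for asking before cloning. You'll be comparing intensities among samples whose full-scale signal is unknown, and a sample with less to give can look like one that responds less. Drug-arrested tumour spheroids illustrate this: they can stain slightly more intensely with LysoTracker Deep Red, yet give less total fluorescence because they are smaller.

For you, full scale is the labelling of a cysteine clear of the tunnel. In one bacterial arrest peptide, it is 40–50% for the compact wild type but about 25% for extended variants. We don't know that yours behaves this way, but if so, equating weak labelling with compaction would invert your conclusion.

Please supply each peptide with cysteines at 20, 25, 30, 35, 40 and 45 residues from the P site, one per chain, plus compact and extended references. We'll start with 1 mM reagent for two hours on ice. The outer sites should reveal whether the plateaus differ, and we'll request more if the curves haven't levelled. We'll then scale each peptide to its own plateau and judge compaction by how many residues lie inside the half-maximal point.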